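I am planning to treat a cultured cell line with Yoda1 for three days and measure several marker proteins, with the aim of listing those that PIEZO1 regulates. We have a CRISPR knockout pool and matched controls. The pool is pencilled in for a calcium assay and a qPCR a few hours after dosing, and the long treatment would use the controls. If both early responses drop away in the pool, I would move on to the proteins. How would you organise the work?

Carry the knockout through all three days, because neither calcium nor an early transcript can stand in for a late protein. In a PIEZO1 knockout pool of MDA-MB-468 breast cancer cells, Yoda1's calcium response is lost and early transcript increases are blunted, but the later vimentin and E-cadherin protein changes are only partly undone. Labs get differing results, and in HK2 kidney cells and megakaryocytes slow effects vanish or fall markedly with PIEZO1 loss. Your line needs checking directly.

Treat pool and control cells in parallel with vehicle or Yoda1, at the dose you will report. Measure every candidate protein on day three. Work out each population's response against its own vehicle, then compare those responses. Only the portion lost in the knockout can be attributed to PIEZO1.

A pool may retain working alleles, so leave surviving responses unassigned. If you want to argue that one is off-target, first try repeating the comparison in validated null clones. Build your list from the day-three comparison, marking each protein as fully, partly or not reversed.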